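Dear colleague,

Add cycloheximide to yeast carrying a stable prion, and the soluble form of the prion protein dwindles. Synthesis has stopped, but the aggregates go on swallowing it. A mutant that frees more protein may merely hold the level steady, and so appear to do nothing.

Something comparable happens in microglia, immune cells of the brain, given amyloid beta. The line whose mitochondria spill more cytochrome c can have less in its cytosol, probably because it ships more away in vesicles. In neither case can you read the inflow from the level without knowing the drain.

That brings me to your plan.

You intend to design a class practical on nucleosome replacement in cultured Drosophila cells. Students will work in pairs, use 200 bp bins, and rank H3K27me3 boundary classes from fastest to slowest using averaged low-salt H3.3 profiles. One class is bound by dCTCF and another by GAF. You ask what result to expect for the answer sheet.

Your level is the H3.3 on the DNA, and your drain is eviction. My two examples have drains strong enough to disguise the inflow. A weak one would flatter it, and your students would mark stable chromatin as fast.

Whether that is what happens at boundaries is untested, and I couldn't have predicted the affected class from it. But expect H3.3 peaks in both classes, with different meanings. At GAF sites, turnover rises too. At dCTCF-bound boundaries, turnover measured by metabolic labelling is lower than in the chromatin alongside. This rests on one cell line, so promise neither a size nor a result for any single boundary.

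Give the students CATCH-IT profiles, which map newly made histones, and nucleosome density from the same cell type. Have them compare each H3.3 peak position with its flanks, decide faster or slower from the labelling, and ask whether the dip remains once the scarcity of nucleosomes there is allowed for.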